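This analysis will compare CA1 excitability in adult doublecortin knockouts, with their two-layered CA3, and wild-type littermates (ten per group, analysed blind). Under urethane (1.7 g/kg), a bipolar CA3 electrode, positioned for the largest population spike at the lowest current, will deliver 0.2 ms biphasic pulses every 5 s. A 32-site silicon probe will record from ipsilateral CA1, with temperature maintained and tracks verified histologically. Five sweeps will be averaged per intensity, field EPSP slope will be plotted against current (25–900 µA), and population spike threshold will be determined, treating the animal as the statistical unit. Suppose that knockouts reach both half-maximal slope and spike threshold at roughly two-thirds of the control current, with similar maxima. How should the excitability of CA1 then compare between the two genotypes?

Stimulus current is only an indirect measure of the input that CA1 receives. In the knockout, CA3 somata and their axons are arranged differently around the electrode, so the same current may recruit a different number of Schaffer collaterals. Optimising the electrode position does not equalise recruitment, and blinding and replication cannot remove a bias that follows genotype.

The size of the effect is well within reach of this explanation. Recruiting roughly 1.5 times as many axons per microampere would bring both half-maximal slope and spike threshold down to two-thirds of the control current, with similar maxima, even if CA1 were entirely normal. Indeed, because both measures shift together, spikes would begin at about the same EPSP slope in both groups, which argues against CA1 cells firing more readily for a given synaptic drive.

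We will therefore measure the presynaptic fibre volley in stratum radiatum, where it can be resolved from the stimulus artefact. Volley against current will index recruitment, EPSP slope against volley will index synaptic strength, and population spike against EPSP slope will index postsynaptic excitability. If the volley cannot be resolved, recruitment and synaptic strength will remain inseparable.

The supposed result would show that CA3 stimulation drives CA1 at lower currents in knockouts. It would not establish that CA1 itself is more excitable, and its excitability could well be the same in both genotypes.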